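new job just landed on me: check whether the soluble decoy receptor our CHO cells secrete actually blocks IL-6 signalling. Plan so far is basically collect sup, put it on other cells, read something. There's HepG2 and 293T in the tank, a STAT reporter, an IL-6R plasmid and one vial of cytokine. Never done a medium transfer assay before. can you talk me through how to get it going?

Use the HepG2, which already respond to IL-6, and get the reporter working first. Reconstitute your cytokine as directed, with carrier BSA, and freeze single-use aliquots at -80°C. Check that the reporter is STAT3-responsive, then transfect about 100 ng per well in a 96-well plate, with 10 ng Renilla control. Next day, titrate IL-6 from 0.1 to 100 ng/mL and read at six hours. Choose a dose giving 50 to 80% of maximum.

Meanwhile, condition medium for 48 hours on matched decoy and parental CHO cultures, without selection antibiotics. Spin, filter and confirm the decoy by ELISA or blot.

Make threefold dilutions of decoy sup in parental sup, keeping total conditioned medium at 50% throughout. Preincubate with IL-6 for 30 to 60 minutes at 37°C, then add to triplicate wells. Include both sups without IL-6, IL-6 in fresh medium, and tocilizumab if available. You want dose-dependent inhibition relative to parental sup. Oncostatin M makes a useful specificity control.

If HepG2 transfect poorly, blot phospho-STAT3 after 20 minutes, or use 293T with the reporter and IL-6R plasmid. Extra receptor boosts the signal but might hide partial blocking, so titrate that plasmid from zero, use the least that gives a clear response, and redo the IL-6 curve in those cells.

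Do check what the decoy is before starting. Plain soluble IL-6R can enhance signalling, while soluble gp130 mainly blocks IL-6 bound to soluble IL-6R, so test that on 293T with both proteins added and no receptor plasmid.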